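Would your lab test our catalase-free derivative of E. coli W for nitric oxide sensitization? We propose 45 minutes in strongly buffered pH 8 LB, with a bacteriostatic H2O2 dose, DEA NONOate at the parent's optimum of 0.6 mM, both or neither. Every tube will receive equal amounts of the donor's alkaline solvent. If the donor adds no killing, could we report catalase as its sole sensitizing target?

The alkali might raise eyebrows, but your buffer and matched solvent deal with it.

What concerns us is inferring absence from one inherited concentration. Where a substance pushes survival in both directions, deleting its chief target can leave a draw that resembles having no targets left.

In K-12 catalase mutants, NO still sensitizes through respiratory inhibition, which saturates at low doses. At 0.6 mM donor, that is probably offset by protection, whose mechanism remains unproven. Strain W may differ, but if it behaves similarly, your report would deny a real pathway.

The parent's optimum could thus be too high to reveal a second target, and we would titrate downward first. We suggest 0, 0.06, 0.15 and 0.6 mM donor against 0, 0.25, 0.5 and 0.75 mM H2O2, adjusted to your strain's tolerance. Masking should show as extra killing confined to the lower donor doses. Report no other detectable target only if sensitization is absent throughout.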